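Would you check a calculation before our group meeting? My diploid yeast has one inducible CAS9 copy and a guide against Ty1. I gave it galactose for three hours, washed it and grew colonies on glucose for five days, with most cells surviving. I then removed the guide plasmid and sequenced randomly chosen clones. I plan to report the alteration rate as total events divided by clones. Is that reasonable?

Yes, go ahead. That calculation fails when induction continues for days, because the rare survivors have mostly lost CAS9, probably through cutting, after an unknown exposure. Your five days were on glucose, and the brief induction spared most cells, so there was no such selection.

Add up the events, treating each paired terminal deletion and duplication as one, and divide by all sequenced clones, including unchanged ones. Report aneuploidy separately. State that you assume the events arose in one division, and call the rate approximate because Cas9 can linger after washing.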